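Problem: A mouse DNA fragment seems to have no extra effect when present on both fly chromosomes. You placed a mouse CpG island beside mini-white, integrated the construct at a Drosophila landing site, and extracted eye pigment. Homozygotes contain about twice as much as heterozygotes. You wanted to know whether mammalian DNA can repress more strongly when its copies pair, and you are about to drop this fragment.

The missing measurement is the reporter without mouse DNA. At some landing sites, mini-white alone makes several times more pigment in homozygotes, so a mere doubling can conceal pairing-sensitive silencing. Evidence on the size of this excess is limited, and you need your own baseline.

To fix this, integrate the otherwise identical empty reporter at the same site. Extract pigment from heterozygotes and homozygotes of both lines, using 30 to 50 heads matched for age and sex. Divide the island line's heterozygote/homozygote ratio by the empty line's ratio, propagating all four errors. A score near 1 means little or no pairing-sensitive silencing, while a score clearly above 1 supports it. If the empty line rose sixfold, your doubling would score 3.

Report the four values and control/test pigment for each zygosity. If the score is near 1, try other sites, each with its own control, before dropping the island. If it is high, check that a Polycomb mutation darkens only the island line, including homozygotes. Neither outcome establishes what the island does in mice.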